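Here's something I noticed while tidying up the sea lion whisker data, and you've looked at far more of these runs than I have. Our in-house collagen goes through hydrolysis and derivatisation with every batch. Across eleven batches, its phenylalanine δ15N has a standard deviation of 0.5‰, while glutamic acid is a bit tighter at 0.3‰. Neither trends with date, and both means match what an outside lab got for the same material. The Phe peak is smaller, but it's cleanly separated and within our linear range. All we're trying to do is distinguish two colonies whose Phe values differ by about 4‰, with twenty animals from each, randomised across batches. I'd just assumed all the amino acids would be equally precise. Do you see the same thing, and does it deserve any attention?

That pattern is normal, and it needs no fixing. I don't have runs of my own to compare, but 0.3‰ for Glu and 0.5‰ for Phe across eleven full preparations is good performance, given that commonly reported precision is around 0.5 to 1‰.

Amino acids aren't expected to be equally precise. Collagen contains several times more Glu than Phe, and each carries one nitrogen atom, so Phe gives a smaller signal that is more sensitive to background subtraction and integration. Clean separation, no drift and agreement with an outside lab cover the things that would have deserved attention.

Your 4‰ colony difference is eight times the Phe standard deviation. With twenty animals per colony, independent analytical error contributes only about 0.16‰ to the standard error of the difference, and randomising has protected you against batch effects. Variation among animals will probably matter much more.

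Keep running the collagen with each batch, report both standard deviations as your between-batch reproducibility, and go ahead with the colony comparison.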